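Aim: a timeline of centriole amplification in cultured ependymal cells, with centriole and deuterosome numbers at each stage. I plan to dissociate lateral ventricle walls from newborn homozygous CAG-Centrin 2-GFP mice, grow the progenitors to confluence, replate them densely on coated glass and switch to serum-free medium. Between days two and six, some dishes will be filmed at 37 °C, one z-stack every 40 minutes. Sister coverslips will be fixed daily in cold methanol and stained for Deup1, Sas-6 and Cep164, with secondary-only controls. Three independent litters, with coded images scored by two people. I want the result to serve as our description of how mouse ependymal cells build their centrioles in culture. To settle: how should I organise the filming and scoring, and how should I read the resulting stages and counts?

Use the films for the order and duration of stages and the fixed coverslips for molecular identity and counts. Together they can serve as your description of amplification in culture.

Film several fields per litter in overlapping sessions of roughly 24 to 48 hours at low illumination. Define stages before scoring. Expect centrin halos around Deup1-positive deuterosomes with Sas-6-positive procentrioles, then flower-like groups as the procentrioles grow, then disengagement, with loss of Sas-6 and apical docking of Cep164-positive basal bodies. Cells start asynchronously, so align tracks on disengagement and group fixed cells by stage. Transitions are timed only to about one 40-minute frame.

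Count deuterosomes by Deup1, and take final centriole numbers after disengagement, expecting roughly several dozen to a hundred per cell. Counts in crowded halos are minimums. Report each litter's distribution and the agreement between scorers, with litters as replicates.

Could extra tagged Centrin 2 alter the process? It would have to change how many procentrioles form or how they mature. Initiation is governed chiefly by Plk4, STIL, Sas-6 and their scaffolds, while centrin is incorporated downstream into the distal lumen. These mice also grow, breed and form functional multiciliated ependyma, which argues against any substantial disturbance. Stray GFP aggregates are distinguished from centrioles by the Sas-6 and Cep164 stains you already have. The reporter is suitable, and the plan can go ahead.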